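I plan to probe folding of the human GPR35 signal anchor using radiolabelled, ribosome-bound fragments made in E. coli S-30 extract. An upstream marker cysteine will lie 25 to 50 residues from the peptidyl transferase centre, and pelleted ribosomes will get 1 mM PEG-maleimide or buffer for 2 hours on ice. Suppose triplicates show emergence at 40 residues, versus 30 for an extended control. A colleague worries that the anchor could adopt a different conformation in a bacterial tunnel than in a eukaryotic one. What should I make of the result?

What PEG-maleimide tells me is whether the cysteine is reachable by a bulky reagent, which I see as a gel shift. An extended chain covers roughly 3.4 Å per residue, so emergence at 30 residues fits a tunnel about 100 Å long. If the anchor were also extended, its marker should emerge at about the same length. A helix covers only 1.5 Å per residue, so a ten-residue delay corresponds to roughly 18 residues becoming helical, which is about the size of a signal anchor.

Could something else hide the cysteine? The extract contains signal recognition particle and trigger factor, which bind near the exit, and a hydrophobic chain might stick to the ribosome. But the marker is upstream, so it comes out first, while most of the anchor is still inside at the 30 to 35 residues that distinguish the constructs. Shielding would have to block labelling for two hours at those lengths and then relent just as more hydrophobic sequence appears. That seems less likely than compaction, and labelling of the longer chains shows that the marker can react.

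Then I consider my colleague's point. The tunnels do differ, with the eukaryotic one somewhat narrower in places and lined by eL39 near the exit. However, both are mostly RNA, have similar lengths and accommodate a helix, and helix formation depends heavily on the nascent sequence. Those differences could plausibly move the onset of folding by a few residues, but erasing the result would require nearly the whole compact segment to unfold.

I would therefore read the result as good evidence that the GPR35 anchor compacts inside the tunnel, most likely as a helix, although accessibility measures length and does not prove that structure. I would report it as measured on E. coli ribosomes and expect similar behaviour in eukaryotic ones. A reticulocyte lysate repeat is needed only to claim the same folding position in mammals.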